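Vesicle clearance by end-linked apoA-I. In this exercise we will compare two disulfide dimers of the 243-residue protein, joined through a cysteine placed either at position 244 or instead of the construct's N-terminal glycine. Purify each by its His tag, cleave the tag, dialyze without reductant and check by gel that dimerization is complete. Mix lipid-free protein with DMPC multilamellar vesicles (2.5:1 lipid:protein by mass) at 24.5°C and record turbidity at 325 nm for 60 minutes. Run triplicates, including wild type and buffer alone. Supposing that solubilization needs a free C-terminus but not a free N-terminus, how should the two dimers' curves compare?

Start with whether there is enough protein to clear the lipid. With apoA-I at about 28 kDa and DMPC at 678 Da, your ratio gives roughly 100 lipids per chain, or 200 per dimer. That is about what a typical two-chain disc holds, and somewhat larger discs can take up any excess. Active protein should therefore remove most of the turbidity. Matching by mass also gives every sample the same number of chains, so the dimers are at no stoichiometric disadvantage.

Next, consider whether clearance could be too fast or too slow to show a difference. At 24.5°C, DMPC is at its phase transition, where packing defects favour insertion. Wild type typically clears it with a half-time of roughly several minutes to a few tens of minutes. That is long compared with mixing and fits within your hour. A modestly impaired protein could catch up by the end, but a severalfold slowing would be obvious in the early part of the curve.

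Finally, the linked protein could release active monomer. To mimic wild type, a substantial share of the disulfides would have to break within minutes, yet you have removed the reductant, DMPC supplies no thiols, and native apoA-I has no other cysteines. A few percent of monomer missed on a nonreducing gel could clear only a similarly small share of the lipid, because it is consumed in making discs.

On your supposition, the N-terminally linked dimer, with both C-termini free, should give a rapid fall in turbidity broadly like wild type. The dimer linked at position 244 should stay much more turbid, close to the buffer curve if the requirement is absolute, or declining slowly if linkage only hinders the C-termini. Compare initial rates and half-times as well as the 60-minute values.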